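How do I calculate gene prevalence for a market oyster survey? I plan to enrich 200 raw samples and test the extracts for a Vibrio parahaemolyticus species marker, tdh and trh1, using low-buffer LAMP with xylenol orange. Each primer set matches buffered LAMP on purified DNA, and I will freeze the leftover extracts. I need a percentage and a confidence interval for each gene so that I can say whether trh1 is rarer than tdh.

The usual calculation divides colour positives by samples tested, but it counts any tube that amplified without turning as a negative. That could make one gene look rarer than it is, and a confidence interval won't correct the bias.

Such misses occur with a trh1 primer set and xylenol orange in spiked, autoclaved shrimp, despite good results on purified DNA and correct readings for other targets. Oysters may or may not behave alike, so secure your counts first.

1. Add 1 to 10,000 CFU per 2.5 g, in replicated tenfold steps, to target-free oyster tissue. Cover every gene and include unspiked portions.
2. Process these like survey samples. For raw seafood, enrichment for 16 h at 37 °C is workable.
3. Find each gene's detection limit on the same extracts by colour and by either qPCR or buffered LAMP (20 mM Tris-HCl, 65 °C, 75 min).
4. If colour has the poorer limit for a gene, retest all its colour-negative survey extracts by the reference method. Gels are a weaker substitute, since they can miss the lowest levels and mean opening tubes.
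5. If the limits agree, check agreement on naturally contaminated oysters too before accepting colour alone.
6. For each gene, let x be the clear colour positives from valid runs plus the positives recovered by retesting. Report 100x/200 percent with a 95% Wilson interval. In R, prop.test(x, 200, correct = FALSE) gives that interval as proportions. Since both genes are measured on the same samples, compare them with an exact McNemar test.

The spiking work takes a day or two. Don't replace it with a correction factor borrowed from shrimp, because the size of any gap in oysters is unknown. Call trh1 rarer only if the difference remains once each gene has either passed validation or had its negatives confirmed.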